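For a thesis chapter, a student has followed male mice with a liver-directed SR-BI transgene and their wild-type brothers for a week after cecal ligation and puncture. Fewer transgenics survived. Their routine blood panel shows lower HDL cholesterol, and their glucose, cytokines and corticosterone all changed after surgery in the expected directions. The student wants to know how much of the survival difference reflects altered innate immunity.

The natural first move is to subtract one survival fraction from the other and call the difference immune. Yet that difference can contain an adrenal term. HDL fills mouse adrenal cholesterol stores, and an overexpressing liver can leave them nearly bare, probably by diverting the supply. The gland need not express the transgene. Corticosterone may still rise during sepsis while falling well short of wild-type levels.

Exposing this term takes four arms. Let Tv and Ts be transgenic survival on vehicle and on glucocorticoid plus mineralocorticoid, and let Wv and Ws be the wild-type equivalents. Treatment narrows the gap by:

(Wv − Tv) − (Ws − Ts) = (Ts − Tv) + (Wv − Ws).

Only Ts − Tv is rescue. The other term is harm to controls, which can close the gap by itself. Report each separately with a confidence interval.

Because steroids also act directly on inflammation, credit rescue to the adrenals only if Oil Red O shows depleted cortical lipid and septic corticosterone is below wild-type. No improvement favors other causes. This yields no exact immune share, and the supporting evidence is narrow, so each line needs its own test.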